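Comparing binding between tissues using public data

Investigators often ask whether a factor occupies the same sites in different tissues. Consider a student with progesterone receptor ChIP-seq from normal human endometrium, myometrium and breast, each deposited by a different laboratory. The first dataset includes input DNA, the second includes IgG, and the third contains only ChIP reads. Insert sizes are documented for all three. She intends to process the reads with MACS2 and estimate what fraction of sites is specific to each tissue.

Giving each sample whichever control accompanies it can manufacture tissue specificity. MACS2 judges coverage against the larger of local rates and a genome-wide rate, calculated as reads × fragment length / effective genome size. Local rates come from the control if there is one, and otherwise from 10 kb of surrounding ChIP. A control that underestimates ChIP background can expand a list severalfold with weak calls, which then appear unique to that tissue.

Each control must therefore be tested first. The analyst fixes fragment length at the measured insert size with `--nomodel --extsize`, since faulty estimates also change counts greatly. Each sample is called at `-q 0.05` with its control and without it, under otherwise identical settings. Blacklisted regions are removed, and counts and overlaps are compared. A severalfold increase puts the control under suspicion. Further runs at `-q 0.01`, and at genome sizes of 2.45 and 2.7 billion bases, reveal borderline calls through large swings in the totals.

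The decisive step is to examine shared and run-specific peaks apart, because strong common sites can carry overall quality measures. For each class, summit coverage is compared with flanking ChIP coverage, and motif frequency with that of matched random regions. A control that mainly removes artifacts or adds convincing peaks is worth keeping. If it mainly adds flat, motif-poor peaks, the no-control list is preferred, less any sites with obvious matching control pileups.

The tissue comparison itself requires uniform treatment. Since one dataset lacks a control, a reasonable starting point is no control for any sample, a fixed fragment length, Q ≤ 0.05 and one genome size. Established targets are confirmed and all counts reported before specificity is calculated.

The evidence behind this practice is narrow and does not show that omitting controls is generally superior. Good input remains important for amplified genomes and for broad marks, whose neighborhoods contain real signal.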